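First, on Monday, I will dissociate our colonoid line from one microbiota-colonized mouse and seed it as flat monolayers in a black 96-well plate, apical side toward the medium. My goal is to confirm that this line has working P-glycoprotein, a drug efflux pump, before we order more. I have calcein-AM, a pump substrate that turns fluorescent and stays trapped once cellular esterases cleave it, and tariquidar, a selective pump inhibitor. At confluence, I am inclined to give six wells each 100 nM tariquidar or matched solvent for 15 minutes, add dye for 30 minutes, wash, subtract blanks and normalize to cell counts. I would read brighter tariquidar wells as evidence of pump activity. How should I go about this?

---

Tariquidar can inhibit BCRP as well as P-glycoprotein, and colonic cells may express both. For that to mislead me, BCRP would have to keep a meaningful amount of this dye out of the cells. Calcein-AM is a poor BCRP substrate, and 100 nM is a low dose that favors P-glycoprotein inhibition, so I don't expect that activity to explain brighter wells.

Calcein-AM also reports on esterase activity and membrane integrity, and MRP pumps can export the dye. Both groups come from the same line, however, and tariquidar has little effect on MRPs at this concentration. Their activity could narrow the signal without creating the difference I am looking for. Toxicity within about 45 minutes is unlikely, and damaged cells would leak calcein and look dimmer, which works against a false positive.

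The solvent can alter membrane permeability, but it is matched between groups. Tariquidar could contribute some light of its own, yet a nanomolar compound followed by a wash should be negligible beside a bright dye that accumulates inside cells. Blanks remove background, and normalizing to cell counts handles uneven coverage.

Growing the cells flat on plastic changes their differentiation and may alter how much pump they express. Still, P-glycoprotein sits on the apical membrane, which here faces both dye and inhibitor. With the inhibitor still present when the dye is added, blocking efflux should leave more calcein-AM available for cleavage and trapping. Six wells per group should reveal a clear difference, and using one mouse is appropriate because the question concerns only this line.

None of these concerns gives me a reason to change the experiment. Go ahead on Monday as planned, and at confluence run the 15-minute pretreatment and 30-minute dye loading, then wash, subtract blanks and normalize. If the tariquidar wells are consistently brighter per cell than the solvent wells, I would be confident enough that the line has working P-glycoprotein to place the order.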